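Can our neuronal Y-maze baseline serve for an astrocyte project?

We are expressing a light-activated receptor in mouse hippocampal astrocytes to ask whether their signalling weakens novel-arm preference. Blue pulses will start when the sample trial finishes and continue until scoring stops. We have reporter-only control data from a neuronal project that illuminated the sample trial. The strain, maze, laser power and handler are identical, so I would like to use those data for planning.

Your light now stays on during scoring, which those earlier controls never experienced. Delay-plus-test pulses can take reporter-only mice from a healthy preference to roughly chance, so an astrocyte effect would have no room to show. This is not firmly established, and good shielding might prevent it, but treat it as your default risk. Replace the borrowed baseline with 50–55%, then measure tethered reporter mice under the full new pulse schedule. Launch the project only if they reliably exceed 50%, and use their data for the power calculation.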